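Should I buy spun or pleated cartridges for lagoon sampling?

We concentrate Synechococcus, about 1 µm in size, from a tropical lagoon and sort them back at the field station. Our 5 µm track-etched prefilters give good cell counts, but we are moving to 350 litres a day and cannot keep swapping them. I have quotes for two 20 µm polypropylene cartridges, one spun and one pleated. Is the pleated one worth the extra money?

Either could lose you a third to half of your cells. Unlike a membrane's clean holes, fibres trap particles well under the stated rating, and pleating barely helps. Ask for 35 µm pleated polypropylene, which can rival your membrane, and let the sorter handle the extra plankton.

That grade isn't widely validated, so check before stocking up. Put replicate batches of culture through your entire setup at field flow, alternating cartridge and membrane. Work out recovery as (output count per mL × output volume) / (input count per mL × input volume). Go coarser if the cartridge lags, then confirm on a full day's lagoon water.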